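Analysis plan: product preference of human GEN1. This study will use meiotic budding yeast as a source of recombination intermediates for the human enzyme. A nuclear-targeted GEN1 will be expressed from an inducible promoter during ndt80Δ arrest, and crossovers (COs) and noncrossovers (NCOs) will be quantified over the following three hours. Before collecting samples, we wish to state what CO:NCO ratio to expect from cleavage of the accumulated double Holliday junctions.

We will specify no ratio in advance, because the answer may depend on whether double-strand breaks are still forming. With yeast Yen1ON at HIS4::LEU2, ongoing breakage in this arrest causes a CO excess that gives way to near parity after breaks cease. Whether GEN1 behaves likewise needs checking, and a simple before-and-after measurement would not reveal it.

An uninduced pilot will cover the three-hour window. If both products are level and breaks are close to background, the original design will proceed.

Failing that, we will move to a REC104-FRB anchor-away background. After seven hours of sporulation, with most nuclei fully synapsed, one arm will receive 1 µg/mL rapamycin to end break formation, and the other will receive DMSO. An hour later, each will be divided between inducer and vehicle. Products must level off in the rapamycin-only arm.

The primary endpoint will be ΔCO/ΔNCO in induced, rapamycin-treated cells. The comparator will be the DMSO ratio, calculated after subtracting vehicle gains. Bias lost on shutdown will be reported as break-dependent, and bias retained will be attributed mainly to processing of accumulated junctions.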